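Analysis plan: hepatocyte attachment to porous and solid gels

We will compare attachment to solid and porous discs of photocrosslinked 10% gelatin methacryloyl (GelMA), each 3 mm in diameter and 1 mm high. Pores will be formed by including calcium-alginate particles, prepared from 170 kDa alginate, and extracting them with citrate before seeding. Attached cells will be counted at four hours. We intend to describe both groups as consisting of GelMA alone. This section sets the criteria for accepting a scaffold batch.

A preparation will be accepted only if labeled alginate in its disc centers fades to the level of an alginate-free blank. Dissolution of loose particles will not count. Free 170 kDa alginate gels dissolve within 20 minutes, whereas the same material leaves residue in GelMA discs of this size after two days in citrate. Alginate shortened to about 16 kDa clears from such discs in 48 hours, as measured by fluorescence. Because findings vary among laboratories, we will assess our stock first.

**Preparation.** Fluorescein-labeled alginate at 20 mg/mL will be gelled in 13 mg/mL calcium chloride, blended for 30 seconds and centrifuged at 1,000 rpm for five minutes. After the supernatant is discarded, wet particles will be mixed at 16 g per gram of dry GelMA into 10% w/v GelMA with LAP photoinitiator (2 mol% of crosslinkable groups). Full-size discs and blanks will be chilled at 5 °C for 15 minutes and crosslinked for ten minutes at 365 nm and 10 mW/cm².

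**Measurement.** Labeled discs must initially be clearly brighter than blanks. Both will spend 48 hours at 37 °C in 55 mM sodium citrate in phosphate-buffered saline. After rinsing, their centers will be imaged again with identical settings.

**Replacement material.** If signal persists, 20 mg/mL aqueous sodium alginate will be stirred, covered, at 80 °C for three days, dialyzed against water (3.5 kDa cutoff) and freeze-dried. A labeled portion will undergo the same assessment.

**Interpretation.** These porous gels are more than tenfold softer than solid GelMA, so attachment differences will not be attributed to pore geometry alone.

**Decision.** Stock alginate will be retained if it passes, and shortened alginate adopted if it alone passes. If neither does, we will try thinner discs or longer extraction and reassess. Continued failure will lead us to replace the pore template before seeding hepatocytes.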